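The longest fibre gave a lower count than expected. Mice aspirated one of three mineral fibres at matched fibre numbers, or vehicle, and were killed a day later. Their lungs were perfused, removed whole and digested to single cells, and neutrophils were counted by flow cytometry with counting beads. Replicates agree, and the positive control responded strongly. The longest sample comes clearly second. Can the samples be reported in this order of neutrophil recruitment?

Yes, report that order. A modest count for a long fibre is suspect when it comes from lavage, because congested, thickened regions may hold on to their cells during washing. Such counts need to be read alongside sections of unlavaged lungs from the same time point. Your cells came from digesting the entire organ, so they never had to wash out through an airway, and those lodged in tissue were sampled too. Calculate neutrophils per lung from the beads, compare the groups with vehicle and each other, and rank as usual.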